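A microbiologist would naturally assume that ultraviolet absorbance in the liquid from boiled spores measures their dipicolinic acid. Yet mutants with almost none can read high, because unidentified material absorbs at the same wavelength.

Materials scientists face the reverse when following gel crosslinking by fluorescence. Tissue matrix loses some of its own glow once the reagents are added, possibly through oxidation, so crosslinking reads low. Both measurements credit the target with something the sample contributes.

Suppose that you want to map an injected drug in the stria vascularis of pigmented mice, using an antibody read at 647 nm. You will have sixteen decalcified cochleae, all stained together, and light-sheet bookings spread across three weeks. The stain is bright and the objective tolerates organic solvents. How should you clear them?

You too will be reading a target through material that can contribute to its channel, and that material has time to change. The drug corresponds to the spores' acid, and the stria to the shifting matrix. This background can rise, however, suggesting drug where there is none.

Stored in dibenzyl ether beyond one to two weeks, the stria fluoresces nonspecifically at 647 and especially 790 nm, however stable your dye. Nobody knows why, but here you can avoid the background altogether. We recommend ethyl cinnamate, in which samples stay stable for several weeks. It leaves more pigment, so confirm that your target is detectable. Without rocking, dehydrate in 20, 40, 60, 80 and 100% ethanol for an hour each, then fresh 100% overnight. Transfer to ethyl cinnamate at least overnight, and store dark at room temperature.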